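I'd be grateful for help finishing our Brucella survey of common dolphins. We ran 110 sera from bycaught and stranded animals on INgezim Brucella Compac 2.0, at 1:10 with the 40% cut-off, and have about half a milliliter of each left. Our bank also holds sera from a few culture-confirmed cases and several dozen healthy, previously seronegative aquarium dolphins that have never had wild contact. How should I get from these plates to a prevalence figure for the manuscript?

Plan on retesting first. At 1:10, dolphin serum can block this assay without Brucella exposure, so simply counting your positives risks overstating prevalence.

1. Run your confirmed cases and aquarium sera in duplicate at 1:5, 1:10, 1:20 and 1:40, holding the cut-off at 40%.
2. Of the dilutions leaving every aquarium animal negative, select the one detecting the most cases. Expect 1:20 (5 µL serum, 95 µL diluent), as 1:40 can lose real positives.
3. Repeat the survey at that dilution and calculate prevalence from the new plates. With so few confirmed cases, describe the setting as provisional.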